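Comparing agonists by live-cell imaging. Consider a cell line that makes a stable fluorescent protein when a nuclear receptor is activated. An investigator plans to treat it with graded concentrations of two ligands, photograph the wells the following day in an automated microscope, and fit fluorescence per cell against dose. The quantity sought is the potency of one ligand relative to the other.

A stable fluorescent protein stores up past activity, and ratios drawn from such signals can change with the time of observation. With a luciferase readout in THP-1 cells, the potency margin of diABZI-3 over SR-717 multiplies roughly 70-fold between 8 and 24 hours, likely helped by diABZI-3's slower activation of STING. Nuclear receptor ligands may also diverge, and one set of images cannot show it.

Photograph the same wells twice, once when the response is first well resolved and again the next day. Choose doses that capture both plateaus on both occasions, leaving room for a 100-fold displacement. Obtain R = EC50_B / EC50_A from each session, and use three independent experiments to test for a change in log R.

A changing ratio warrants a later session and then a comparison of onset. An upstream event, tracked at each ligand's EC80 from a stated session, could serve for this.

Report a steady ratio with the window it covers, and report a changing one as separate values, each with its imaging time.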